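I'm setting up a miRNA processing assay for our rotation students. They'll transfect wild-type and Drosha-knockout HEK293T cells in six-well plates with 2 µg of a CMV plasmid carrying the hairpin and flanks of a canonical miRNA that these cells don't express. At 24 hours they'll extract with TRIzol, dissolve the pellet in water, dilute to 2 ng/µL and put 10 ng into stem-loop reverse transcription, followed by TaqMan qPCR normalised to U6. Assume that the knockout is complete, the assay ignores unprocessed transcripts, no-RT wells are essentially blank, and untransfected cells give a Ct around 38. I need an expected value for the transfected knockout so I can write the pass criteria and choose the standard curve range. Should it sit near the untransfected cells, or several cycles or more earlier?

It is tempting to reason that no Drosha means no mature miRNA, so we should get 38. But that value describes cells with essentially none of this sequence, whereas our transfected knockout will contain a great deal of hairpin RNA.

Your assumptions exclude that unprocessed RNA, but transfection also supplies the same sequence as DNA. Would any of our controls distinguish it from mature miRNA? Untransfected cells lack both, U6 corrects only for input, and no-RT wells catch only templates that amplify without the enzyme. We have no sample that keeps the RNA and removes the plasmid.

Logic takes us only as far as that missing comparison. What it shows is an empirical fact that we could not have worked out. Plasmid comes through TRIzol in sufficient amounts to inflate stem-loop measurements, and its signal largely requires reverse transcription, so the no-RT wells can stay blank. The mechanism is not settled, and the size depends on the assay.

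We should expect the knockout several cycles or more earlier than untransfected cells under this protocol. I am fairly confident of the direction but would not fix a number yet. We should split a pilot extract, digest 5 µg with 4 units of DNase I for an hour at 37 °C, and mock-treat the other portion, inactivating both alike. A later normalised Ct after digestion exposes the DNA signal. The students should then use digested RNA throughout, with pass limits taken from that pilot and standards spanning wild type down to the detection limit.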